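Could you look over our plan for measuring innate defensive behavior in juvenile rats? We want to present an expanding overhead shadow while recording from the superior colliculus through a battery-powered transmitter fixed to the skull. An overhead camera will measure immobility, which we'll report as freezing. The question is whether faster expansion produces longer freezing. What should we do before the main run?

First film three or four implanted, stimulus-naive rats from the side, for full sessions with and without the transmitter in counterbalanced order. Compare immobility and head propping. Even adult male mice can rest transmitters against floors or walls, nose down or head askew, leaving freezing indistinguishable from rest. Young rats might too. Whether burden or novelty lies behind it, those postures would defeat your scoring.

If posture or immobility changes, lighter or supported hardware is worth trying, followed by refilming. Score normally if the rats pass, and if ambiguity remains, measure freezing in separate, unequipped rats.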